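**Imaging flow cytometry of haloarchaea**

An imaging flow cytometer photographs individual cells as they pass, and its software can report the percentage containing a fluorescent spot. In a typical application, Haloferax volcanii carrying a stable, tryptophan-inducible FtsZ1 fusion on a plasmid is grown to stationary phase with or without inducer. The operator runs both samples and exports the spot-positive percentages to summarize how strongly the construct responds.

Export spot intensity, area and count as well, using identical, nonsaturating settings. The positive gate can fill equally in both samples, because stationary leakage creates several weak spots while continuous induction creates one roughly tenfold brighter. Plot background-subtracted intensities logarithmically to separate them, and confirm small spots by microscopy. Then dilute each culture into its own fresh medium and rerun at 6, 12 and 18 hours. Weak spots should vanish by about 12 hours. Persistent bright ones are probably aggregates, so reduce induction. Support for these values is limited, so verify them for each fusion.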